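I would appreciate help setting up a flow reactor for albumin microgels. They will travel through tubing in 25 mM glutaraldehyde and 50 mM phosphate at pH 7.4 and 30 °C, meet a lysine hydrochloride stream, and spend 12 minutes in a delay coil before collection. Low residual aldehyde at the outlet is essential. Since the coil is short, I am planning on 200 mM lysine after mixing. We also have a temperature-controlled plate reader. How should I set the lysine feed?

Set the feed by how far the reaction gets in 12 minutes, because a stronger feed may not make up for a short coil. Lysine hydrochloride adds salt, and that salt slows formation of the yellow-brown product. With 15 mM glutaraldehyde in protein-free 15 mM phosphate at pH 7.0 and 25 °C, color appears fastest near 50 mM, and 200 mM is slower than 20 mM. The order isn't established for your reactor conditions, so start on the plate reader.

1. Reproduce the liquid just after the junction, leaving out albumin and microgels so that it stays clear. Allow for dilution by the second stream, and hold it at pH 7.4 and 30 °C.
2. Set up final lysine hydrochloride concentrations of 20, 50, 100, 150 and 200 mM from a pH-matched stock.
3. Add a well with 50 mM plus 150 mM NaCl. Its chloride equals that of the 200 mM well, and comparing it with plain 50 mM reveals the effect of extra salt.
4. Record absorbance at 437 nm through the first hour, timing each well from mixing and subtracting its baseline. Seal the plate and read it again at 24 hours.
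5. Divide each 12-minute value by the 24-hour value shared by the high doses, assumed to be full conversion. The largest fraction gives your candidate. Final darkness alone says nothing about progress within the coil.
6. Check aldehyde directly, since a high dose might delay only the color while capturing aldehyde just as fast. Quench with 50 and 200 mM side by side at matched pH, adding your candidate if it differs. At 12 minutes, measure free glutaraldehyde with a lysine-tolerant assay independent of this color. More remaining at 200 mM means the excess hurts.

Include the coil in your cross-linking time and try washing the collected microgels. Set the pump to deliver the dose that leaves the least free aldehyde at 12 minutes.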